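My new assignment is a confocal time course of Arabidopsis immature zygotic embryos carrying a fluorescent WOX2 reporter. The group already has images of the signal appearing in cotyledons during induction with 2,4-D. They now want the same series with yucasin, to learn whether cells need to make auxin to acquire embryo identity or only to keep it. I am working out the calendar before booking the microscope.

A dark cotyledon is informative only if it is alive. I am tempted to apply yucasin from dissection so that no early event escapes, but that can kill every explant. I would then mistake death for a failure to switch on WOX2, however bright the controls were. So the first day must be free of inhibitor. Treatment will still begin about five days before the signal is due.

On day 0, I will put all the bent-cotyledon embryos on solid B5 with 2% sucrose and 4.5 µM 2,4-D.

On day 1, I will move them to that medium plus 50, 100 or 150 µM yucasin, or solvent alone, with DMSO matched at 0.1%. Controls get moved too. I want a dose that lowers yield while sparing the tissue, so I will log growth, bleaching and arrest throughout.

On days 5–9, I will image. Controls should show faint cotyledon signal around days 6–7, strengthening a day or two later. At 150 µM, I expect it to appear and then fade. In living tissue, that would point to a role in maintaining identity, although auxin from the first day or from residual synthesis could still support initiation.

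On day 14, explants go to half-strength MS with 1% sucrose and no 2,4-D, and I will count embryos a week afterwards.

For specificity, I will try L-kynurenine as a second inhibitor and add back IAA. Both need titrating here, because doses suited to AHL15-induced embryogenesis belong to a more sensitive system.

The early lethality rests on one laboratory's observation, with no established mechanism, so I will check it with a spare plate exposed from dissection. Any blank series from directly plated explants of unknown viability gets marked inconclusive and repeated with the day's delay.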